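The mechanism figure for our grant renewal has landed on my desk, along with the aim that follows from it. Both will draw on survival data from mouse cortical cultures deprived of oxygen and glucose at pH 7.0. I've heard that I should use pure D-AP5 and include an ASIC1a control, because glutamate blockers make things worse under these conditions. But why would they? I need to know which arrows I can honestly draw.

The effect on the channel has a known explanation, while the reason for the extra death is unsettled.

Glutamate and L-AP5 bind ASIC1a directly. At mildly acidic pH, glutamate and DL-AP5 raise its open probability and enlarge its currents, whereas D-AP5 doesn't potentiate it. Those arrows can be solid.

So can two others. In deprived mouse cortical cultures, D-AP5 combined with NBQX and LY341495 pushes extracellular glutamate up severalfold, and at pH 7.0 it increases ASIC1a-dependent death.

It's tempting to join these into one chain, with the extra glutamate killing through ASIC1a. That may be right, but neurons might instead die for another reason, such as losing protective metabotropic signals, and release glutamate as they go. Assaying the medium won't separate those accounts. A knockout comparison is useful under both, and should largely remove the added harm.

I'll draw a dashed arrow from the extra glutamate to death. The aim will compare blockers with vehicle in wild-type and Asic1a-knockout cultures, using 50 µM pure D-AP5 in the cocktail and final media matched within 0.02 pH units.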